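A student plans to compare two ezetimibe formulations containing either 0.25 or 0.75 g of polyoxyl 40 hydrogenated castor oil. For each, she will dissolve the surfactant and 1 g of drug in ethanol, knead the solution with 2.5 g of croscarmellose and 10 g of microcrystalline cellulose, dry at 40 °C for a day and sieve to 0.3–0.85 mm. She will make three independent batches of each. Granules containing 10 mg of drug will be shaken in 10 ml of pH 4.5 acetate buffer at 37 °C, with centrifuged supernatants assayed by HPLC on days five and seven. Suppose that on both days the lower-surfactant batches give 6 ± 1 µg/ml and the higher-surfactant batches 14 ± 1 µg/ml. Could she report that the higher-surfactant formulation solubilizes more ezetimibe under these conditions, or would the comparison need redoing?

Granules containing 10 mg of drug bring 2.5 or 7.5 mg of surfactant into 10 ml, giving 0.25 or 0.75 mg/ml. Typical critical micelle concentrations for this surfactant are around 0.1 to 0.3 mg/ml, so I expect appreciably more micelles at the higher level. The extra 8 µg/ml of drug for 500 µg/ml of surfactant is a loading of 1.6% by weight, which is reasonable. Adsorption to the excipients could lower the available surfactant, but that is part of how each formulation performs.

Could the drug supply be limiting? There is 1,000 µg/ml available and only about 14 dissolved, so both have a large excess of solid. The 25 mg of croscarmellose might take up a few tenths of a millilitre, but it is the same in both and could not produce a 2.3-fold difference. Even assuming 5% residual ethanol in roughly 140 mg of granules, the medium would contain only 0.07%, far too little for useful cosolvency.

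Drying from ethanol could leave amorphous or anhydrous drug that temporarily supersaturates. However, the values are unchanged between days five and seven, after prolonged shaking with excess solid, which argues against a passing spike. Her claim also does not require proof of true equilibrium. Degradation is an unlikely explanation, since ezetimibe is mainly vulnerable to alkali and the solid would replenish losses.

Fine particles are harder to dismiss by amount, because just 0.8% of the dose escaping centrifugation would supply the difference. But the carryover would have to be nearly identical across three independent batches and two days, and very fine crystals tend to coarsen over a week. Nothing points to it, while micelles readily explain the size of the effect. The gap is also eight times the stated scatter.

I am confident she can report it without redoing the comparison: the higher-surfactant formulation gave greater apparent ezetimibe solubility, 14 ± 1 versus 6 ± 1 µg/ml, at this granule loading in pH 4.5 acetate at 37 °C on days five and seven.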